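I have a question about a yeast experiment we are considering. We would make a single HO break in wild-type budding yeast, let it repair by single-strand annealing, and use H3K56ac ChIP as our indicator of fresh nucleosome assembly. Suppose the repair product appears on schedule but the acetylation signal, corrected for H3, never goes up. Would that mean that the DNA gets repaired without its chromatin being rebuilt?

No. At the transcribed HO site where this is known, that is just what you see when chromatin is rebuilt normally. Sirtuin deacetylation holds the mark down while histones return.

To answer your question about rebuilding, plot total H3 IP/input near the break over time. A drop followed by recovery shows reassembly, and this needs no inhibitor.

If you also want to know whether new H3K56ac appears, do the following.

1. Divide a culture, adding 25 mM nicotinamide to one portion only.
2. Sample before cutting and at short intervals until repair is complete. Even with the drug the signal passes, and a late sample can miss it.
3. Determine (H3K56ac IP/input)/(H3 IP/input) at 0.6 kb from the cut and at an intact locus, each against that portion's starting value.
4. Confirm that repair and H3 recovery are similar in both portions.

An increase only at the treated break then fits masking. Two flat curves call for checks of cutting, drug activity and antibody specificity. Base your claim about rebuilding on total H3.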